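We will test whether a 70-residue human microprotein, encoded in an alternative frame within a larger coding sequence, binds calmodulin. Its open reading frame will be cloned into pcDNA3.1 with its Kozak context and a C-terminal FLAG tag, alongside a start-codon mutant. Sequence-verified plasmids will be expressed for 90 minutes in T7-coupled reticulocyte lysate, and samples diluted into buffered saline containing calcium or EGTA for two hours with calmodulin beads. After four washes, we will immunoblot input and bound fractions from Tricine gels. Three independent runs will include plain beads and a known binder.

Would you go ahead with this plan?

Reticulocyte lysate brings its own calmodulin, which could occupy a scarce translation product and keep it off the beads. The amounts argue against this, though. A typical portion of resin carries around a nanomole of calmodulin, probably at least ten times what a translation reaction contributes, and two hours should allow most complexes to exchange. The same excess makes it unlikely that other lysate proteins will fill the beads. Chelator carried over from nuclease treatment should be outweighed by ordinary millimolar calcium after dilution, and the known binder would expose a serious shortfall.

Detection is a more plausible difficulty, since the tagged product is only about 9 kDa and globin restricts how much lysate a lane can take. Translating for much longer would add little, because the lysate is largely spent by 90 minutes. However, Tricine gels should separate the product from globin, and the input lanes will keep poor expression or transfer from being mistaken for a failure to bind.

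The overlapping reading frame gives little cause for concern. Only the microprotein is in frame with FLAG, and the start-codon mutant tests whether the band comes from the intended initiation site. A short, possibly hydrophobic protein might stick to resin, but plain beads will reveal that, while EGTA will show whether retention needs calcium. Four washes could strip a weak interaction, so a negative would argue only against stable binding. A positive could involve a bridging protein, which limits the claim to association in lysate without undermining the test.

Yes, I would go ahead as written.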